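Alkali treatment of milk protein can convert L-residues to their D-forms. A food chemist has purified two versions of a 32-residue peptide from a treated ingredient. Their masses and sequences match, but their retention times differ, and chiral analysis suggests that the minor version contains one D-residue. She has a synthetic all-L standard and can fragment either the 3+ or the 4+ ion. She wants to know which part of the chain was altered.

Inversion preserves fragment masses, so only cleavage yields can locate it. Yields depend on precursor charge: fewer mobile protons sounds protective, yet 3+ can hide sites that 4+ reveals. Start with 4+ in higher-energy collisional dissociation. Because total signal fluctuates, divide intensities by summed matched b and y intensity. Subtracting the all-L values then removes ordinary sequence preferences.

Cleavage tends to increase one or two bonds C-terminal to a central D-residue. With 32 residues, the strongest significant y(n)²⁺ gain therefore suggests approximately residue 32 − n or 31 − n. Evidence is narrow, so compare charges on a known central epimer first.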